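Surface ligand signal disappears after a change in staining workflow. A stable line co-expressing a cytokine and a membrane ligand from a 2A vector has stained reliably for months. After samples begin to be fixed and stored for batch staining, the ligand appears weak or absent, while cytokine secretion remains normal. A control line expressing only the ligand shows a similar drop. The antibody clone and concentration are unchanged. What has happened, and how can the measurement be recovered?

Most likely, fixation has damaged or masked the epitope that this antibody recognizes. Formaldehyde modifies and crosslinks proteins, and many clones that work on live cells bind poorly afterward. The same drop in the ligand-only line argues against a 2A problem, and normal cytokine secretion indicates that the cassette is still expressed.

Storage is the next suspect, especially if cells sit in fixative, where crosslinking continues and autofluorescence rises. If harvesting also changed, trypsin or a long warm wait could be removing the ligand before fixation. Use EDTA for detachment and keep the cells cold in that case.

To separate these, split one harvest four ways: stain live and read immediately, stain then fix, fix then stain immediately, and fix then store before staining. Include identically treated parental cells to distinguish lost signal from increased background. Loss straight after fixation implicates the epitope, while loss only in the stored sample implicates storage. If live staining is also weak, check the harvest and try a fresh antibody vial.

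The simplest remedy is to stain first and batch the acquisition. Stain live cells for 20 to 30 minutes at 4°C, including a fixable viability dye step, then wash and fix in 1 to 2% methanol-free formaldehyde for 10 to 15 minutes. Wash out the fixative, refrigerate in the dark, and read within two or three days. Avoid tandem dyes where possible, since they can deteriorate during storage.

If staining itself must be batched, cryopreserve live cells and confirm that the signal survives thawing, or screen for a clone that tolerates fixation. Lighter fixation may also work, but validate it against live staining.

Samples already fixed may not be recoverable with this clone, and more antibody usually just adds background. Try another clone or a polyclonal on a spare aliquot, but don't interpret the existing low readings as reduced expression or compare them directly with the earlier live-cell data.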